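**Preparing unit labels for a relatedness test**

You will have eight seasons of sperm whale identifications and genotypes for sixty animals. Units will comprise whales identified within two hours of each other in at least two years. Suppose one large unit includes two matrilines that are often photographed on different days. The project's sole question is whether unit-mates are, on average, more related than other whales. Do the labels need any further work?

**When labels cause trouble:** The two-hour, two-year rule takes no account of time apart. As is known from one Eastern Caribbean population, it can place frequently separate matrilines, or units partway through a merger, under one label. That matters if you want to describe structure inside units or test whether related units associate more. Those questions call for retaining earlier labels, examining each year, and repeating between-unit tests without a merging pair.

**Diagnosis here:** You are asking only about average relatedness among unit-mates compared with other whales. A subdivided unit can stay whole for that purpose. The comparison does not require every member to be a constant companion or to belong to the same matriline. You also need not settle whether the two matrilines truly part company or are one dispersed unit that is incompletely photographed.

**Action:** Use the labels as the rule gives them. Calculate mean pairwise relatedness within units and between units, and assess the difference by permuting whales among units while preserving unit sizes. Keep the large unit intact and report the result as an average.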